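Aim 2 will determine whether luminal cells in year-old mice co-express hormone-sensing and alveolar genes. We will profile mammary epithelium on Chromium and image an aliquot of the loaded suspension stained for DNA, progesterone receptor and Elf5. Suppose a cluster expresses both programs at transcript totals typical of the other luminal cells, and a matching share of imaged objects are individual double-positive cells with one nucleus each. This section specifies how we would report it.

Mixed luminal clusters in mouse mammary droplet data point to doublets when they have inflated counts, lack their own markers and resemble an average of their parents. Attached double-positive pairs on the slide would strengthen that reading. Under the outcome described here, however, counts are at singlet level, which is grounds for retaining the cluster. Both markers are also visible within individual cells, at a frequency that accounts for its size. We will therefore carry the cluster into downstream analyses and report real co-expression, presenting the images beside the count distributions.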